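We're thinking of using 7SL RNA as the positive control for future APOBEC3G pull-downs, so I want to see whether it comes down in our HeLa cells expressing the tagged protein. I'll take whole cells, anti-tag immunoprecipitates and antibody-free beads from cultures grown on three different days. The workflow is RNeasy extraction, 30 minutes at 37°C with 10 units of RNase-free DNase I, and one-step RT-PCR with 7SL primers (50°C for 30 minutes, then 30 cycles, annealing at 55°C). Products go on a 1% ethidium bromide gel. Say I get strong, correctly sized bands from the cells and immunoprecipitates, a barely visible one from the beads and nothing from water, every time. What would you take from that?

My first thought is whether DNA could give these bands, since 7SL genes and their many related copies would yield a product of the same size. But the samples have been through a column and ample DNase, and 7SL RNA outnumbers those templates enormously. Residual DNA would also have to favour the immunoprecipitate over the beads on all three days, while the clean water argues against reagent contamination. That seems unlikely, and one reaction without reverse transcription would confirm it.

I also wonder about stickiness, because such an abundant RNA turns up almost anywhere after 30 cycles. The faint bead band fits that background, and the strong immunoprecipitate band is well above it, although endpoint PCR cannot give me a fold enrichment. Bare beads don't test binding to the antibody itself, but 7SL is an established APOBEC3G partner, so association with the protein is much the likelier explanation. At about 300 nucleotides, it should also be retained by RNeasy.

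I would conclude that 7SL reproducibly comes down with tagged APOBEC3G in these cells and is a suitable positive control. I would keep the bead control alongside it and run an anti-tag pull-down from untagged cells once to confirm the background.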